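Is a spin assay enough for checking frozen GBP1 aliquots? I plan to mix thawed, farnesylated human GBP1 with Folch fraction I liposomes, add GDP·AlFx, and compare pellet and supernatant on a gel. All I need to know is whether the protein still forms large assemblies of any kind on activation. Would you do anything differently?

The usual first choice is a simple spin, and here it is right. It misleads when a pellet is taken to mean coats, because GBP1 coats brain polar lipid but mostly forms free, sedimenting polymers with Folch. Labs differ on that, so people who need coats should image their own samples. For you, either product counts. Keep your liposomes, spin activated and nucleotide-free reactions side by side, and load equal shares of pellet and supernatant. If activation shifts the protein into the pellet, conclude that it still assembles.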